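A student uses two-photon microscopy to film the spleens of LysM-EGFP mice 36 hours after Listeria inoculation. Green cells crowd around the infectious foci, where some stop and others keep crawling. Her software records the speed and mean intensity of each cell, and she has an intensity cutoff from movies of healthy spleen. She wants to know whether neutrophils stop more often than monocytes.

Pool the green tracks as myelomonocytic cells until an independent label identifies them.

Question 1: Why can't the healthy cutoff sort the tracks?

Answer: Resting neutrophils outshine monocytes, but their EGFP levels largely overlap once splenic Listeria infection is established. The change lies in the cells, so it affects a microscope just as it does a cytometer.

Question 2: How can she check this at 36 hours?

Answer: Evidence on timing is sparse, so she should run matched infected and healthy spleens by flow at identical settings. She should gate CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, and confirm that the healthy EGFP peaks separate. She then normalizes identically binned histograms to sum to one and totals the lower value in each bin. For equally common populations, half that total is the smallest achievable error, so complete overlap means guessing.

Question 3: What would let her attribute stopping to neutrophils?

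Answer: She needs a second label specific to that subset, or a depletion whose selectivity she has confirmed by surface staining.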